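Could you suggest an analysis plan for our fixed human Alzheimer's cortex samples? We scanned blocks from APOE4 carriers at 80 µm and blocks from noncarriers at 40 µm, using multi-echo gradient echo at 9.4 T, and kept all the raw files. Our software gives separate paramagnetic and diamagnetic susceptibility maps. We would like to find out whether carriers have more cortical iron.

Match resolution first. In amyloid-bearing mouse cortex, larger voxels make DECOMPOSE-QSM report more paramagnetic susceptibility and less diamagnetic magnitude, rather than shrinking both. Your carriers could therefore look falsely iron-rich. Keep the central half of each noncarrier k-space axis at fixed field of view, then rerun unwrapping, background removal, per-echo inversion and decomposition with the same physical kernel sizes. Resampling finished maps is insufficient. Compare genotypes at 80 µm. Human tissue may respond differently, so measure the shift between your paired noncarrier reconstructions, and check iron claims with staining.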